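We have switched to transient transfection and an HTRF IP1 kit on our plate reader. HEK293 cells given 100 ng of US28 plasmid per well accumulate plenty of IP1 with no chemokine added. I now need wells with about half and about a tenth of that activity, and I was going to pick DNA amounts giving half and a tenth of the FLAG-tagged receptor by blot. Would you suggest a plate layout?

Spread your dilutions much further. US28 can behave as if most of its molecules were surplus, even when unstimulated. Halving the protein may barely move IP1, while a tenth of the protein may supply your half-activity condition. Changing the detector does not remove this behavior from the cells.

Make threefold plasmid dilutions spanning at least a thousandfold, keeping total DNA constant with empty vector. Include empty-vector-only wells for background. Continue beyond the point where the FLAG band disappears, since those wells can still signal substantially. Quantify protein in matching wells against diluted lysate, because DNA dose is an unreliable measure of expression.

Convert the HTRF ratios to IP1 concentrations with the standard curve. Then calculate S = (sample − background)/(100 ng wells − background), plot S against relative protein, and interpolate the conditions giving 0.5 and 0.1. Where protein is unmeasurable, choose the DNA dose directly from IP1. Confirm that a coupling-defective receptor stays at background.

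My rough figures have little support outside inducible cells, and transient expression varies between cells, so let your own curve decide.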